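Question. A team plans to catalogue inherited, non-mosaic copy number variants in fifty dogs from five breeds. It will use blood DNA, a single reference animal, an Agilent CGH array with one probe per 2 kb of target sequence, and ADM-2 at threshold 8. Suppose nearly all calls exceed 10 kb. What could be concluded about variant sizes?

Model answer. The property being surveyed, size, also helps decide what enters the survey. Whenever that happens, the survivors exaggerate whatever the entry rule favours. Counting only visible organoids, for instance, overlooks progenitor cells that make tiny clones.

Here the score determines visibility, and it rises with the square root of probe count. Variants under 10 kb have about five probes at most, so their scarcity among the calls would not establish their scarcity in dogs. On human arrays, such variants often just exceed 6 while long, shallow artifacts can exceed 8, and the stricter setting can halve true calls for little extra precision. A similar loss should be suspected here.

The team should reanalyse at 6, allowing two-probe intervals with absolute mean log2 ratios above 0.3. It should require a third of the probes (two in three-probe calls) to reach +0.5 or −0.8, checking these cutoffs against known small canine variants. Finally, it should inspect the profiles and test a sample of the recovered short calls by qPCR, which should confirm them if the threshold was hiding real variants.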